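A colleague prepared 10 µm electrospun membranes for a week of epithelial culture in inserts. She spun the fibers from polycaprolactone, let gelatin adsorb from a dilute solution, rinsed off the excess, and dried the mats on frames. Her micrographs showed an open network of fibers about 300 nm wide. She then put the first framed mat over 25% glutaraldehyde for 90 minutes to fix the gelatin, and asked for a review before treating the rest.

Carry on with the framed mats and ordinary vapor treatment. Trouble arises when the fibers themselves are made of gelatin, because humidity from the glutaraldehyde solution can swell and fuse them before they are stabilized. Such mats are worth spinning onto a much thicker layer of polyvinylpyrrolidone fibers, which appears to take up moisture, supports mounting, and later washes away.

Her fibers, however, are polycaprolactone, which neither dissolves nor appreciably swells in water. They have already kept their form through an aqueous coating bath, and the rinsed gelatin layer is far too thin to fill the pores. A sacrificial backing would have nothing to protect. She can finish the batch as follows.

1. Keep each dry mat on its frame, and set one aside as an untreated reference.
2. Working in a fume hood, suspend the frames above 25% glutaraldehyde in a closed chamber, clear of the liquid. Leave them for 90 minutes at room temperature, using the same chamber and mat area each time.
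3. Open the chamber in the hood and let the mats air out there.
4. Clamp each membrane into its insert, and then trim away the frame, so that the thin sheet is always supported.
5. Immerse the inserts in 2 M glycine for four hours to quench leftover aldehyde, which can harm cells whatever the fibers are made of.
6. Wash twice in buffered saline, disinfect by the laboratory's usual unheated procedure, and equilibrate in medium before seeding.
7. As routine quality control, image a treated spare beside the reference, and confirm that cells attach and remain on a trial insert for the full week.

The mat she has already treated can join the others at the mounting step, and her spinning procedure needs no change.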